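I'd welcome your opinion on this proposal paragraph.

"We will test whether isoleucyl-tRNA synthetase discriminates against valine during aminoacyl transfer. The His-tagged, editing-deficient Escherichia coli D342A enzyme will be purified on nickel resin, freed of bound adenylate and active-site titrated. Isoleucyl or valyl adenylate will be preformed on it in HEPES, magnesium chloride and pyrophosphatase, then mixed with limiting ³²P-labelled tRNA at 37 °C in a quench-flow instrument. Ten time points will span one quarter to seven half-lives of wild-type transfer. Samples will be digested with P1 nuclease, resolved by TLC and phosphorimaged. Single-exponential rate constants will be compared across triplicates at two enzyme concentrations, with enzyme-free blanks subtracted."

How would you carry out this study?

The main question is whether the observed rate would reflect transfer itself, since editing, adenylate loss or tRNA binding could each imitate discrimination. Hydrolysis of valyl-tRNA would badly distort a wild-type measurement, but D342A disables post-transfer editing in a domain well away from the synthetic site. Residual deacylation should be slow compared with transfer.

Valyl adenylate can still be lost through pre-transfer editing or dissociation. However, adenylate-loaded enzyme is in excess over tRNA, and pyrophosphatase prevents reversal of activation, so modest losses should barely affect the rate constant. If loaded enzyme became scarce or binding were limiting, the rate should change between your two enzyme concentrations. Co-purified isoleucyl adenylate could be more deceptive, because the label reports aminoacylation with either amino acid, but you already remove it.

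The sampling window is borrowed from wild-type transfer, so it could miss the plateau of a slower reaction. At the reference rate it covers about 16% to 99% completion, and a threefold slower reaction would still reach roughly 80%. A much slower valine reaction would give an imprecise constant, but would itself answer your question. The aminoacyl ester is also labile, although the usual acidic quench and P1 digestion preserve it, and a constant fractional loss would alter the amplitude without changing the rate.

I would go ahead as written, and I am fairly confident that none of these risks warrants a change. Similar constants that are independent of enzyme concentration would indicate little discrimination at transfer in D342A, while a consistently lower valine constant would support discrimination at that step.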